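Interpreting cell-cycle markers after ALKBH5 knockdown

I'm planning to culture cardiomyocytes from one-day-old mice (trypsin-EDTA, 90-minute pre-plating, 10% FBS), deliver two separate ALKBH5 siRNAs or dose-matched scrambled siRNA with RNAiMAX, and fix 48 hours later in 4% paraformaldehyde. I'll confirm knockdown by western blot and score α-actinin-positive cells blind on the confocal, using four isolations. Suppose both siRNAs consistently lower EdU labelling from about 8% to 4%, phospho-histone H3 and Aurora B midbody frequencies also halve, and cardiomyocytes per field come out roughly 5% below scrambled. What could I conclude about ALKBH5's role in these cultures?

I'll follow the cardiomyocytes from isolation to the final count. Pre-plating leaves some fibroblasts, but α-actinin scoring keeps them out of the percentages. Transfection comes next, and here cells could die and wash away before fixation. Could that mimic reduced cycling? The scrambled control shares the lipid and RNA burden, and indiscriminate death wouldn't change the labelled fraction. Losing only 5% of cells could halve an 8% EdU index only if nearly all those lost were cycling cells, with both siRNAs. That is possible but much less economical than reduced cycling, which itself predicts a deficit of roughly a few percent over two days.

Next I ask what becomes of a cell that takes up EdU. At this age it may divide, become binucleate or become polyploid, so EdU alone wouldn't establish proliferation. Phospho-histone H3 follows it into mitosis and Aurora B midbodies into late cytokinesis, and both fall in proportion. Some midbodies still end in binucleation, so I can't calculate exactly how many daughters were lost. But for division to be unchanged, the remaining attempts would have to succeed about twice as often, and nothing points that way. The small count difference fits, although it is weak evidence alone.

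With knockdown confirmed and two sequences agreeing, I'd conclude that ALKBH5 supports cell-cycle activity, and very likely proliferation, in these neonatal cardiomyocyte cultures. Depleting it roughly halves cycling, and the parallel fall in all three markers suggests fewer cells entering the cycle rather than a late block.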